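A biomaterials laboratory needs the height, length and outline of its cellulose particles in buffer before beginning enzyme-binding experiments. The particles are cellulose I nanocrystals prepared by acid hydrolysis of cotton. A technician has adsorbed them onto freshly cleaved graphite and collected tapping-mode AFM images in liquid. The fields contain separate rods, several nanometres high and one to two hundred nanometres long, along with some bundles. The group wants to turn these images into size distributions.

An AFM image records a particle as the support holds it, so the first question is whether the support suits the material. That becomes a problem with enzymatically assembled sheets of short p-nitrophenyl cello-oligomers, which are cellulose II. They look soft and round on graphite but appear as rigid sheets of similar height on mica, possibly because the surfaces rearrange them or retain different assemblies.

These particles, however, are native cellulose I from cotton. Their long chains run along the rod within a crystal that the plant built, and graphite is an established support for them. The concern about oligomer sheets does not apply, so the existing images can be analysed as usual.

The steps follow from how the tip records a rod on a plane.

1. The raw signal includes the tilt of the sample, so level each image using bare graphite, with the particles masked out.
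2. Graphite has steps that can resemble thin rods. Choose particles on flat terraces, and disregard long ledges with a different background level on each side.
3. A moving particle or poorly adjusted feedback distorts the record. Make the routine check that trace and retrace match, and that rods stay in place on a second low-force scan.
4. Bundles combine the dimensions of several crystals, so measure only separate rods that lie wholly inside the frame.
5. Height is the top of the rod minus the neighbouring support. Take several cross-sections per rod and average them.
6. Measure length from end to end along the axis. The tip broadens all lateral dimensions, which matters little for length but considerably for width. Use height to describe the cross-section, and label any widths as apparent.
7. Repeat across several fields, then report the distributions with the particle count, buffer, probe and support.

The results describe cotton nanocrystals adsorbed on graphite in buffer, and the group can proceed to its binding experiments with the same preparation.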